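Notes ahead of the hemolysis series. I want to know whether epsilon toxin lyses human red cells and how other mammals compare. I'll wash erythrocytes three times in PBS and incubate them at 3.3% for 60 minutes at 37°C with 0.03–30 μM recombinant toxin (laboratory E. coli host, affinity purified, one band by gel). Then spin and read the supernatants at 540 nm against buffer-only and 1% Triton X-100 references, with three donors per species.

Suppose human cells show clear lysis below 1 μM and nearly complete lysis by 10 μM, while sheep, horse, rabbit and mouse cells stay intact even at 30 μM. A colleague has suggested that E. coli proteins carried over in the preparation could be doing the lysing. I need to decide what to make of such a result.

My colleague's idea deserves some arithmetic, because one band on a gel doesn't exclude a minor contaminant. At 1 μM toxin, an impurity of roughly 1% and similar size would be present at about 10 nM, enough for a potent hemolysin to act. Laboratory E. coli strains generally lack alpha-hemolysin, but some carry the normally silent pore former ClyA. Purity alone therefore can't settle this.

The species pattern tells me much more. ClyA and other ordinary bacterial hemolysins attack red cells from many mammals, and I would expect horse, sheep or rabbit cells to respond. Here the contaminant would have to survive affinity purification, lyse human cells below 1 μM of the preparation, and spare four other species at more than thirty times that dose. I can't think of an E. coli protein that fits. Residual detergent or an osmotic effect of the stock buffer fits poorly for the same reason, since species differences in fragility are unlikely to produce so absolute a split.

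Does the toxin itself fit? It is a receptor-dependent pore former, and its activity depends strongly on the membrane protein MAL, so sharp differences between species' red cells are reasonable. The resistance of sheep cells doesn't trouble me, even though sheep suffer the disease, because that disease involves endothelium, brain and kidney and doesn't require hemolysis.

I would read the result as real, dose-dependent lysis of human erythrocytes by epsilon toxin, with the other four species resistant up to 30 μM under these conditions. Carryover is an unlikely explanation, and I would run the series as planned. If I want a direct answer for my colleague, a neutralizing monoclonal antibody should abolish the lysis. I would keep the claim to washed cells in vitro, since these concentrations say little about hemolysis during natural disease.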